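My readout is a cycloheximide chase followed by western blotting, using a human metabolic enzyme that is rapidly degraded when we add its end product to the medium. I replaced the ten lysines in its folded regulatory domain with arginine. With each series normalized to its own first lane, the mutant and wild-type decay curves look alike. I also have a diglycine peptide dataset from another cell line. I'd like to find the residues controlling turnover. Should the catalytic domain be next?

Keep the regulatory domain in the search. A blot reports the net effect of all ten replacements, and nine of them could conceal protection by the tenth, for example by sending the enzyme down another degradation route. Evidence for this kind of concealment is limited, so test it directly.

Use the diglycine data to pick the best-supported lysines in either domain. Starting from wild type, change each separately, and also build one small combination with few changes per fold. Repeat the chase in independent cultures.

Before normalizing, compare the starting bands on one blot, within the linear detection range and with matched loading and expression conditions. Collect these samples before adding product or cycloheximide. Setting every first lane to 100% hides a mutant that was scarce from the outset, whose decay tells you little. Equal starting bands still leave concealment possible.

If the combination slows decay, test its strongest candidate against the remaining sites together. If individual changes do nothing, try pairs or triples for redundancy. Confirm that any stabilized enzyme localizes normally.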